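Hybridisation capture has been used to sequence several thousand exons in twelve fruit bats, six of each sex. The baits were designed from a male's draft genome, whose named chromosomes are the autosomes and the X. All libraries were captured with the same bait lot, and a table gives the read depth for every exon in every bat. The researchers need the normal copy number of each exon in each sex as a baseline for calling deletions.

The baseline can be derived from how reads accumulate. Reading it from chromosome names is unsafe, because the reference animal's Y may have been built into the X or an autosome, even in megabase pieces. Every healthy female would then appear to have a homozygous deletion.

1. Depth at an exon is approximately L × E × C, where L reflects the library's sequencing effort, E is the exon's capture and mapping efficiency, and C is its copy number.

2. Typical autosomal exons have two copies in everyone. Dividing by each bat's autosomal depth therefore removes L.

3. E is roughly the same in both sexes, so it cancels when mean normalised female depth, F, is divided by the male equivalent, M. Thus F/M estimates the ratio of copies.

4. Define S = 1 − F/M. Two female copies against one male copy give −1, which identifies X-specific sequence. Two against two give 0, for autosomal or pseudoautosomal sequence. None against one gives 1, for Y.

5. That last case depends on zeros, so keep exons with no female reads. It also vanishes in a chromosome-wide mean, so plot S locally on every chromosome and contig, pooling neighbouring exons until autosomal values settle. Use this profile in preference to a pseudoautosomal boundary from another mammal.

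6. Stray X or repeat reads raise F and pull Y scores below 1. Start with S above 0.7 for candidate Y, below −0.5 for X-specific, and within 0.5 of zero for equal copies. Adjust to the histogram and leave the remainder open. Real Y can fall short, especially where it closely resembles X.

7. Require the pattern in every bat, use Sry as a control if it was baited, and verify candidates by PCR that amplifies only from males.

Give confirmed Y exons a female baseline of zero, and a male baseline of one if single-copy. Keep them out of X and autosomal deletion calling.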